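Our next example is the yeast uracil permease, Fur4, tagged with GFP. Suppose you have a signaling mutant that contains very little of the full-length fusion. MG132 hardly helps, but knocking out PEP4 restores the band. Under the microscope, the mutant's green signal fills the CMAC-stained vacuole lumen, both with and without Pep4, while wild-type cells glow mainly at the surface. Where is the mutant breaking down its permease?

You would hesitate if rescue were your only evidence, or if a soluble protein had come back in the cytoplasm. Removing Pep4 can restore a protein that shows no sign of entering the vacuole, perhaps by changing nutrient signaling. But look at where our fluorescence is. This is membrane cargo, and we can see it inside the vacuole even in cells whose proteases work. It is delivered there, and it survives intact when those proteases are disabled. So take the rescue at face value and conclude that the mutant degrades Fur4 in the vacuole.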